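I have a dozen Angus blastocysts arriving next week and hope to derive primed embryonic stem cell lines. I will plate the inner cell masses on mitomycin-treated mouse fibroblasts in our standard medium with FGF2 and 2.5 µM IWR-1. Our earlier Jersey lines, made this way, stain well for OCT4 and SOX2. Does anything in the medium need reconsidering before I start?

Use your standard medium, including the IWR-1.

The time to question that inhibitor is when the culture environment changes, particularly when established cells leave their feeders. It appears to counter WNT coming from the fibroblasts. On vitronectin with FGF2 and Activin A, bovine lines can hold OCT4 and SOX2 for four passages or more without it, provided nobody adds a WNT activator. Your embryos are going onto mouse fibroblasts, where omitting it would be expected to cost you both markers within four to five passages. There is no reason to spend embryos on a withdrawal arm.

Prepare the feeders ahead of time, include 2.5 µM IWR-1 from the first plating, and maintain it at every feed and split. Expand each outgrowth separately, stain for both markers as you normally would, and freeze early stocks.

Should you later adapt these lines to vitronectin, compare cultures with and without IWR-1, each with and without 3 µM CHIR99021. Not every lab finds the inhibitor dispensable there, so you would need to check for yourself at that stage.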